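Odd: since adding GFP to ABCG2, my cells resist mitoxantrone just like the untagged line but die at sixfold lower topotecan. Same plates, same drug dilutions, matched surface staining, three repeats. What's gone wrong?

Most likely the GFP has changed ABCG2's substrate handling, impairing topotecan export while sparing mitoxantrone. Your controls argue against dosing or surface expression, though a line-specific difference in topotecan sensitivity remains possible.

1. Repeat both kill curves with and without 0.5 to 1 µM Ko143, adding cells lacking ABCG2 to see how much protection remains. If Ko143 makes the lines converge on topotecan, the difference depends on ABCG2. If the gap remains, suspect the cell background and test independent pools.
2. Sequence both constructs, especially codon 482, since variants there alter substrate preference and circulate in older cDNAs.
3. Compare topotecan accumulation with and without Ko143 to confirm reduced export, including a GFP-only fluorescence control.

If the tag is responsible but clear protection remains, the fusion may still serve for following expression, with doses set from its own kill curves. Otherwise, or if you need native transport, move the tag to the other terminus or lengthen the linker, then retest every drug you will use, even close analogues. Untagged ABCG2 with IRES-GFP is the safest fallback.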